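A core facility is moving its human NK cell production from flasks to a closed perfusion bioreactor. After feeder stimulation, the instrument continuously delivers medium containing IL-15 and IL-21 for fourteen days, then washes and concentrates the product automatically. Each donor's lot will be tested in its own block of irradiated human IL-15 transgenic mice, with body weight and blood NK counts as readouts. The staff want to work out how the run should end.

Begin with what produces each readout. Blood counts at three weeks depend on survival signals, which the host provides as human IL-15. Weight over the first two days reflects the state in which the cells arrive. Continuous stimulation leaves them highly activated, and such cells can release IFN-γ and make mice lose weight. The loss is usually temporary, but irradiation worsens it and some donors make it drastic.

The automatic wash removes dissolved cytokines in minutes, whereas cellular activation takes days to subside. Removing T cells addresses graft-versus-host disease, which comes later. It follows that the cells need time without stimulation before transfer. They can afford a short gap because IL-15 support resumes in the mouse. This gives the procedure.

1. Run the fourteen-day expansion with a surplus, preferably using cells that have not been expanded before.
2. Take a reference sample, wash the product and reseed near one million cells per mL in RPMI with 10% serum.
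3. Hold it for two to four days, trying 48 hours first. Replace the feed bag with cytokine-free medium too, or perfusion will restore the stimulus.
4. Schedule irradiation four days ahead of injection. Start at 0.9 Gy for NOG-IL-15 mice. NSG-IL-15 mice tolerate 1.5 Gy but maintain fewer circulating NK cells.
5. Check against the reference that CD69 has declined and that viability, CD16, NKp46 and NKG2D are maintained.
6. Wash again and give ten million cells in one intravenous dose. Weigh before dosing and every day, observing approved humane endpoints.

This reasoning does not prove that IFN-γ causes the weight loss, and the best duration is unknown. Test each donor in a few irradiated animals, looking for level weights, scant plasma human IFN-γ and human CD45⁺CD56⁺ cells around week three. Continued activation or weight loss calls for a four-day hold or a different donor. The argument cannot be assumed to hold in hosts without human cytokine support.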